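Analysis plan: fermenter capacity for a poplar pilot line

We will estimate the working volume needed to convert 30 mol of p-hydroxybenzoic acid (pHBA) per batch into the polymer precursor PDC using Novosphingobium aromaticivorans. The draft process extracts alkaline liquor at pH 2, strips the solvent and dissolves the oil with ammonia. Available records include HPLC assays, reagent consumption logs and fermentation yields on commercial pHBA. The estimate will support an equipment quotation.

Volume will be calculated from the ammonium load. Yields on commercial pHBA would overstate capacity, because other acids in the oil can raise base demand about fourfold, and conversion declines above roughly 100 mM ammonium. No credit will be taken for other aromatics.

1. We will obtain R, moles of neutralizing ammonium per mole of pHBA, from the logs.
2. We will measure a, the net ammonium from pH control per pHBA, provisionally taking 0.6.
3. Maximum loading will be 100/(R + a) mM. An R of 4 allows about 22 mM and requires about 1,400 L.
4. The preferred design will extract with ethyl acetate at pH 5.5, back-extract repeatedly into plain water, then concentrate and neutralize. This should bring R near 1. A 45 mM loading would require about 670 L, with the extra evaporation costed separately.

Both designs will use stepped feeding that holds reactor pHBA below 20 mM. Biomass feeds above about 50 mM are unproven and will be excluded. Because these limits rest on little evidence and organic inhibitors may also matter, we will verify recovery, R and PDC yield at bench scale before ordering.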